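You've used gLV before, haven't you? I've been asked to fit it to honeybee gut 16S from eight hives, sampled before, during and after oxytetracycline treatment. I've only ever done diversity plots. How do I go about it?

I haven't fitted it hands-on, as I'm an AI, but I'd start with a small, ridge-regularised model shared across all eight hives. Generalised Lotka-Volterra describes each taxon's per capita growth as its own rate, plus effects from every taxon's abundance, plus an antibiotic effect.

First check whether the data can support it. You need absolute abundances, so multiply proportions by total 16S copies per gut, running qPCR on leftover extracts if necessary. Otherwise, a taxon that merely survives treatment appears to grow. You also want roughly ten or more time points per hive. If you have only three, skip gLV and fit a mixed model per taxon, with treatment phase as a fixed effect and hive as a random effect. Without untreated hives, either approach can confuse treatment with season.

If you have enough, collapse to five to eight groups, such as Snodgrassella, Gilliamella, Lactobacillus, Bombilactobacillus, Bifidobacterium and everything else. Replace zeros with half the detection limit. For consecutive samples within each hive, calculate the change in log abundance divided by the days elapsed. Regress that, one taxon at a time, on all the starting abundances and the fraction of the interval under treatment. In R, use glmnet with alpha = 0. The intercept is the growth rate, the abundance coefficients are interactions, and the treatment coefficient is susceptibility.

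Choose the penalty by leaving out whole hives. Then simulate each held-out hive from its first sample and compare against a model without between-taxon interactions. If gLV does no better, report the simpler model. Bootstrap hives to see which signs hold, and treat even those as hypotheses, since each sample contains different bees.

MDSINE2 is a good alternative for dense series when you want Bayesian uncertainty. With proportions only, compositional Lotka-Volterra is an option, though it describes only relative changes. It also treats total load as constant, so if oxytetracycline causes large swings, distrust its growth rates first. Interactions and especially treatment effects may hold up better. To check, get totals for even a subset spanning all three phases and divide them by their mean. A variance near or above 1 is a rough warning sign.

Before fitting anything real, simulate data with your exact sampling schedule and a plausible drop in load, and check that you can recover the known parameters.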